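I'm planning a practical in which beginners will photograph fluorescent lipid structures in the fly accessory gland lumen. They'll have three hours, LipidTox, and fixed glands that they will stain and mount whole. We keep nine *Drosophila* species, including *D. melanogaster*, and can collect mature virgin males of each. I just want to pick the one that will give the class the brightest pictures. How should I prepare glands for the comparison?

Comparing species with something applied from outside raises the question of entry, since a sample that admits nothing looks unresponsive. A cell wall nutrient that rescues *E. coli* mutants fails to do so in *Vibrio natriegens*, possibly for lack of uptake. In flies, an intact gland wall can hide luminal lipid from dye, so anyone claiming absence must puncture and restain.

That may well happen among your nine, but it can't change your choice. Your students will stain whole glands, so a species that excludes dye is as useless to them as one with no structures.

Use ordinary whole mounts, just as the class will. Fix for 20 minutes in 4% paraformaldehyde, stain for an hour with LipidTox at 1:50 in PBS, image at constant settings, and take the brightest.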